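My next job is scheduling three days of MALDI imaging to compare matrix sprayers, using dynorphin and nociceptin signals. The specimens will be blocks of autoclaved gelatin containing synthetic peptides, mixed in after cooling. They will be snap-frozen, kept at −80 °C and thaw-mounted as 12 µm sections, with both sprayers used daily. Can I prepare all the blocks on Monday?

Instrument drift is the obvious worry, but running both sprayers daily keeps it from favouring either. What catches my eye is the wait after a treatment that only suspends reactions, since ingredients left together may resume reacting. Even boiled samples of the self-bonding protein pair SpyCatcher and SpyTag can apparently go on coupling in storage.

In snap-frozen brain, surviving peptidases deplete these same peptides, which is why fresh brains need stabilizing at 95 °C. But that loss requires active enzymes. Autoclaved gelatin and synthetic peptides supply none, so thawing my sections has no digestion to restart.

Monday will do. I'll cast one batch, snap-freeze the blocks as usual, and section one each morning, giving alternate sections to each sprayer.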